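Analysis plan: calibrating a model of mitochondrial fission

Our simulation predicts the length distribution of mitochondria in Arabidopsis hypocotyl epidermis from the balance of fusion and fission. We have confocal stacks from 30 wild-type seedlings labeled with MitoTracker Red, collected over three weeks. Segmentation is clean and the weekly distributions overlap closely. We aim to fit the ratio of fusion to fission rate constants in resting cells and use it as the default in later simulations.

The fit will use lengths from unstained reporter plants. MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than fluorescent proteins do. The model would explain that extra length as more fusion or less fission, and every later simulation would inherit the error. Weekly agreement offers no protection because every batch was stained.

1. Image unstained seedlings stably expressing a bright matrix-targeted fluorescent protein. Match the original age, cell layer and light history.

2. Repeat the key measurements with an outer membrane reporter, since protein markers can also disturb shape.

3. Determine whether the existing stacks are usable. Evidence for the dye effect is limited and supplies no general correction factor. Divide reporter seedlings between our staining protocol and a mock treatment with the same solvent, incubation, rinses and time under the coverslip.

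4. Segment the reporter channel identically in both groups. Find each seedling's median length and average the medians within groups. Calculate percentage bias as 100 × (stained / mock − 1), and bootstrap seedlings for a confidence interval.

5. Overlay dye and reporter outlines in stained cells. Larger dye outlines suggest a labeling or imaging artifact. Matching outlines are insufficient, because real elongation appears in both channels.

6. Vary the input lengths in the model to find how much error would change our conclusions. Admit dye data only if the interval excludes that much bias and the outlines show no important inflation. Otherwise, any further staining requires a lower concentration, a shorter incubation and a new test.

7. Examine unexpected shapes by electron microscopy of dye-free tissue, allowing for the underestimation of length in thin sections.

8. Fit the default ratio to the unstained distributions, resampling seedlings to estimate uncertainty.

Until those images exist, any preliminary fit will be labeled as describing stained mitochondria, whose lengths may exceed native values.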